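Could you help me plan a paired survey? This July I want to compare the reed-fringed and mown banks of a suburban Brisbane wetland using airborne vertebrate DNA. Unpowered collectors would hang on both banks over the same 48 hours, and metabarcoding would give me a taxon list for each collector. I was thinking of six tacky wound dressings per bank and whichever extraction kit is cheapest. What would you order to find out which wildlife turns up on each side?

The length of an airborne DNA species list depends jointly on the collector and the extraction kit. In winter wetland conditions like yours, dry cotton processed with DNeasy Blood & Tissue gives roughly twice the taxa of smaller, differently mounted paraffin dressings, even with their best kit, Zymo Quick-DNA. Buying cotton alone won't do, since Zymo all but erases its lead. Whether the coating or the area and mounting explain the gap remains open.

Treat each bank as a site and raise your six collectors to more than twelve, as lists are still growing at a dozen. Hang sterile 7.5 × 7.5 cm cotton gauze on steel rings for your 48 hours, then extract each piece whole. Run two separate assays on every extract, V12S-U and Mamm02 with a human blocker, and merge their detections. Dropping one sacrifices about a third of the taxa.

Keep effort identical on both banks, and read a missing animal as undetected, not absent. Order cotton, rings, both primer pairs and enough Blood & Tissue for sixteen collectors a side plus blanks.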